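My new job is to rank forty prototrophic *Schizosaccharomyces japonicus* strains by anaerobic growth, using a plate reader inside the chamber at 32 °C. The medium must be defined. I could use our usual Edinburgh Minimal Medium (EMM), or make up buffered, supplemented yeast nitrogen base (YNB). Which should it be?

A ranking presumes that the baseline condition supports growth. If it doesn't, differences may just reflect the reserves each entrant started with. I could end up ranking leftover aerobic lipids and calling that anaerobic fitness.

Without added sterols, this yeast can manage roughly aerobic rates in anoxic EMM at 37 °C. But laboratories' results conflict, and neither temperature nor anything else is a proven explanation. I favour the tested alternative: YNB without amino acids, plus 2% glucose, 14.7 mM potassium hydrogen phthalate, 15.5 mM disodium hydrogen phosphate, 93.75 mg/l adenine and 75 mg/l each of uracil, histidine and leucine, even for prototrophs.

I can't vouch for either in microwells. I'll first try wild type in both at 32 °C, after anaerobic precultures in matching media, with aerobic and rich-medium controls. If YNB sustains growth, I'll take all forty through the same passage.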